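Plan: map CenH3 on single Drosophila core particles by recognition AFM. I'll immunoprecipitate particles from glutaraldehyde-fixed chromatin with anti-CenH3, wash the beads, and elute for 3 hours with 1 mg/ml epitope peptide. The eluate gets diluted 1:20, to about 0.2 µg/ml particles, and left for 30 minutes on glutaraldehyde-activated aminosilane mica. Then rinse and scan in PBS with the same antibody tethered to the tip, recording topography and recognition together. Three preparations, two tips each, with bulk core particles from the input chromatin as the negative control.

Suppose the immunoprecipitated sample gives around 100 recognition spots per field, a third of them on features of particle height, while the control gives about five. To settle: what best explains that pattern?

The best explanation is leftover elution peptide attached to the mica, so these spots can't be counted as CenH3 particles.

Nothing in the plan removes the peptide, and a 1:20 dilution leaves 50 µg/ml. Assuming roughly 2 kDa for the peptide and 200 kDa for a particle, that is about 25 µM against 1 nM, a molar excess of some 25,000-fold. The activated mica couples peptide amines covalently, so rinsing won't clear it. Bound peptide is exactly what the tip recognises, yet is too small to show clearly in topography, which fits two-thirds of the spots lying off particles. The remaining third could mix real CenH3 with peptide on or beside particles. The bulk control never met the peptide, so its low count doesn't separate these possibilities, and more tips or preparations would repeat the artefact.

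I'll remove the peptide by gel filtration before deposition, then scan a particle-free mock eluate and peptide-spiked bulk particles, both given the same cleanup. Mapping can begin once those fall to background.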